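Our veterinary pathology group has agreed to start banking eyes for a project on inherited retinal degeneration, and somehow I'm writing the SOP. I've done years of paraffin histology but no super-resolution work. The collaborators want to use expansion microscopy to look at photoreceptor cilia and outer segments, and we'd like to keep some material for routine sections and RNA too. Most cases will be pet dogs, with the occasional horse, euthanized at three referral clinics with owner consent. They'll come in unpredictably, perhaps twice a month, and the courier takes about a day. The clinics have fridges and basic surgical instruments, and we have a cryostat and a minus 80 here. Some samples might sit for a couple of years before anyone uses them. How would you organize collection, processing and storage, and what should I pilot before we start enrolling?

I'd have the clinics preserve both eyes immediately, since photoreceptors deteriorate quickly, and do the finer work yourselves. Build the SOP around long fixation, which preserves dog outer segments and still allows fourfold expansion. The 15 minutes used for mice leaves them broken and swollen.

1. Supply kits with methanol-free formaldehyde ampoules, PBS, RNAlater and illustrated instructions.
2. Enucleate ideally within 30 minutes, mark dorsal and laterality, and record death and fixation times. Collect EDTA blood for genotyping.
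3. Remove the cornea, lens and vitreous from one eye. Fix in at least ten volumes of 4% formaldehyde for 3 hours, then 2% for 24 hours, in transit.
4. Put retina from the other eye into RNAlater. Ship both chilled, never frozen.
5. After fixation, take a strip through the optic disc for paraffin. Pass mapped pieces of the remainder through 15% and 30% sucrose, then freeze in OCT. Cryosectioning can mildly damage outer segments, so send unfrozen punches when shape matters most.
6. Store sealed, uncut blocks and drained RNA samples at minus 80, where both should last years. Several small blocks spare you repeated handling.

Pilot this on normal dog eyes, including a 72-hour delay, whose effect is uncertain. Have your collaborators expand 20 µm cryosections, denaturing for 90 minutes at 95°C, and test their antibodies. Compare rhodopsin and cone arrestin with unexpanded sections, since normal cilia can hide damaged outer segments. For horses or weak antibodies, compare 15-minute fixation too. Over weekends, clinics should move fully fixed eyecups into PBS.

Finally, run a mock shipment from each clinic, checking RNA integrity and retinal attachment. If paraffin morphology disappoints, reserve half the second eye for Davidson's fixative.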